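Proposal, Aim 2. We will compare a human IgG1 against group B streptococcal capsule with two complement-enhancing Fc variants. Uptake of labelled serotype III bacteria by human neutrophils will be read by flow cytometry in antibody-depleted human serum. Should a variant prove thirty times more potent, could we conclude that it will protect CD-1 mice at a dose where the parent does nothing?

Review. The inference crosses a species boundary. These antibodies act by recruiting proteins that the host supplies, and the assay and the animal supply different versions. A potency ratio describes the antibodies together with those proteins, so it may not survive the exchange.

Pneumococcus gives reason for concern. A wild-type anti-capsular IgG1 can appear almost inert with human complement and still protect mice, probably because it works better with theirs. The mutant remains ahead, but by much less. The evidence is narrow, and for group B streptococcus this is only a suspicion. If it applies, the thirtyfold figure would overstate the benefit in mice, and protection in the parent arm might be mistaken for a failed experiment.

As written, the result would support an advantage in human serum only. I ask that CD-1 serum be added to the selection assay itself. Start at 2.5%, which supports pneumococcal uptake by human neutrophils, and raise it only if a positive control barely clears background. Titrate all three antibodies in both sera, repeating each with serum heated at 56°C for 30 minutes, which should remove complement-dependent uptake. Compare raw curves to see whether the parent gains in mouse serum, and choose the variant for animals from the mouse curves. Then test the parent in mice at the variant's dose and roughly triple it.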